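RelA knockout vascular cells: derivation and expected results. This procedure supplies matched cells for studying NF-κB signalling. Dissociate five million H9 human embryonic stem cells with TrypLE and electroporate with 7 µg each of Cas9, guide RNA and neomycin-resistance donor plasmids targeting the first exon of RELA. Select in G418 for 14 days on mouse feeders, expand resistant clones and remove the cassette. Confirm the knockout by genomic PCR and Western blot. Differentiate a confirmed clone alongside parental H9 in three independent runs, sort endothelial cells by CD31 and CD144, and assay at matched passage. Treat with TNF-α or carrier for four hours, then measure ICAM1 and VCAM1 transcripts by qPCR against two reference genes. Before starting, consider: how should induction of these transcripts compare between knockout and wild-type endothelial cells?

I'm comparing an edited, drug-selected clone with a parental population, so more differs than RelA. Human embryonic stem cells can acquire chromosomal changes during cloning, and neither PCR nor a Western blot would reveal them. Three differentiations of that clone would all inherit the same abnormality. But to explain the result, it would have to nearly abolish TNF responsiveness in cells that still differentiate and express CD31 and CD144. The common culture-acquired gains mainly affect survival and growth. They might shift the size of the response, but are unlikely to mimic or conceal the loss of induction that normally runs to tens of times or more. A karyotype and a second clone or rescue would matter more for subtle phenotypes.

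I also wonder whether targeting the first exon could leave a shortened protein made from a downstream start. That would preserve some response only if it were reasonably abundant and retained a working DNA-binding domain. The Western blot addresses this, provided that the antibody recognises a region downstream of the edit, so I have little reason to doubt a confirmed null.

Finally, RelA protects against TNF-induced death, so the treated knockout cells could be less healthy than their comparators. At four hours, though, I expect most to remain, and normalising to two reference genes largely cancels modest cell loss. It would take extensive death, evident as detachment and poor RNA yield, to account for a missing response.

I expect TNF-α to induce ICAM1 and VCAM1 strongly in wild-type endothelial cells, and induction to be greatly reduced or nearly absent in the knockout. Both promoters depend heavily on RelA-containing NF-κB dimers, and other family members compensate poorly. VCAM1 should stay close to baseline, while ICAM1 may retain a small response. I would show normalised expression alongside fold induction, since basal levels may also be lower in the knockout.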